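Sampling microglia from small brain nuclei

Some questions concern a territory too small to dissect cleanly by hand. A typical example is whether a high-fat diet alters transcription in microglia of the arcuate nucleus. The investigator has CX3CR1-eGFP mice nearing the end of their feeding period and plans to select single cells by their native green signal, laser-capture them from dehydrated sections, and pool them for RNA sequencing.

The decisive treatment precedes freezing. Perfuse with 20 ml each of phosphate-buffered saline and then buffered 20% sucrose, and immerse the brain overnight in chilled, buffered 30% sucrose. No fixative is used.

Directly frozen tissue generally fluoresces poorly, and aldehydes, the customary remedy, reduce RNA recovery and integrity. With sucrose, strongly labelled cells remain distinguishable after ethanol and xylene, and RNA integrity numbers can exceed 8. Because the procedure has not been widely validated, confirm visibility on a completely dry trial section and assay the RNA left after capture.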